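**When nothing appears to happen**

Fluorescent clumps in dividing reporter cells signal that a brain extract contains seeds of the protein α-synuclein. Some seed-bearing extracts produce no signal, possibly because the cells divide faster than the resulting aggregates can grow.

Similarly, antibody staining shows the copper pump ATP7A in fibroblasts mainly when it is concentrated in the Golgi. A dispersed variant can seem absent although its amount is normal. Each method requires something besides the presence of its object.

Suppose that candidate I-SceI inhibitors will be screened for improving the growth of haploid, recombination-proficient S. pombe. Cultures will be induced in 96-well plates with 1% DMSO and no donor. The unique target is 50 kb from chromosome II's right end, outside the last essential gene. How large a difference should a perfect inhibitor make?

This screen also has an added requirement, and activity that fails it will be invisible. As seeds must grow and pumps must gather, cuts must kill. If they don't, uninhibited enzyme looks inhibited already, and good compounds are discarded.

Expect little or no difference. Nearly all cells can heal this break by losing the tip and degrading about 19 kb inward, where a repeat recombines to supply another end.

Place the target internally, for example at lys1, between essential genes and without nearby flanking direct repeats. Before screening, verify early cutting by qPCR, and require active enzyme to suppress growth strongly relative to inactive enzyme.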